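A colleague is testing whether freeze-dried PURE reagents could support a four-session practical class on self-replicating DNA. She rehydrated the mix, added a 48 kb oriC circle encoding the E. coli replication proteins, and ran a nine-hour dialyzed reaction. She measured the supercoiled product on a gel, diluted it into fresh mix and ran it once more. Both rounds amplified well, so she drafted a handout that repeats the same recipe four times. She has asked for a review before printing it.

Add 8% (w/v) dextran 200,000 to the rehydrated mix and the outer buffer for every session, and rehearse all four rounds before printing.

Two good rounds say little about the later ones. Smaller circles, probably created when the large one breaks and is religated, take time to become visible. They use the common protein pool and copy faster, so students could see the main band weaken and wrongly blame freeze-drying. Crowding can suppress these byproducts well enough that a short course needs no emulsion work.

Restart from the original stock at 50 pM, since dextran has not been shown to clear smaller circles once they exist. Run the present recipe in parallel. After each round, let the intermediates in a sample finish, quantify the full-length supercoiled band and divide by the input. Dilute the reaction by that number for the following round.

Adopt the revision if amplification stays level and lower bands do not accumulate, and sequence the last product for origin changes. Protection in freeze-dried reagents is not established, which makes the rehearsal necessary.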